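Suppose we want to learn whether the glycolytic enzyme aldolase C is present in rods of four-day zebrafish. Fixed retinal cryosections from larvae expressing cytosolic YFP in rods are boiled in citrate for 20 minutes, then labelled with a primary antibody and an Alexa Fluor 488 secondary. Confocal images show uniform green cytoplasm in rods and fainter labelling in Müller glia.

The detector sums all light in its band, so a rod's green intensity is

G = B + sY + T,

where B is background, Y is the original reporter signal, s is the fraction surviving treatment, and T is primary-dependent signal.

Reading G − B as aldolase assumes s = 0. That can hold for boiled GFP, but YFP, like DsRed, can endure boiling and lithium borohydride alike. With s unknown, T = 0 fits even a brilliant rod. Shape cannot separate the terms, because both proteins are cytoplasmic. In glia Y = 0, so their labelling may be real, given a validated antibody.

There is no established value for s, and observations are inconsistent between labs, so test your material. Image unstained sections before and after treatment at the staining exposure, estimating B from treated non-transgenic siblings. Only if the remainder equals B is green available.

Otherwise, remove sY by design. Detect aldolase in far-red, where YFP contributes negligibly, or use non-transgenic fish. Finally, omit the primary in the same line, setting T to zero. Genuine labelling must then disappear.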